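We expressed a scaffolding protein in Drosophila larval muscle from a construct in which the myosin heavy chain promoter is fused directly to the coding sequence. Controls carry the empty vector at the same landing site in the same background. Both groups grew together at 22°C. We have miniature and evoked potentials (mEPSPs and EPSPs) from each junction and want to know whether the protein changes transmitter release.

Compare quantal content directly with the empty-vector control. If each vesicle contributes one mEPSP, n vesicles give EPSP ≈ n × mEPSP, so calculate n as mean EPSP divided by mean mEPSP for each junction.

The ratio between groups reflects everything that differs between them. A muscle Gal4 driver would contribute its own factor, since it can shrink quanta and raise release, especially near 30°C, and would need a driver-only baseline. Your promoter fusion uses no Gal4, and rearing was cool, so the ordinary ratio estimates the protein's effect.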